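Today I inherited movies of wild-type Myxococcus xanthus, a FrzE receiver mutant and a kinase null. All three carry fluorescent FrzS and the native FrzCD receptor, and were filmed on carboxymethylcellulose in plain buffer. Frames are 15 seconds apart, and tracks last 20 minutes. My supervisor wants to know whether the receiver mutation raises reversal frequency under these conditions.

These events arise when Frz signaling triggers a cell to swap poles. Losing the receiver brake can shut that switching down, probably through excess signal, but this takes strong activation as well, from high isoamyl alcohol or a hyperactive receptor. My cells have normal FrzCD and sit in plain buffer, so the ordinary comparison holds. I'll count direction changes accompanied by a FrzS pole switch, divide by tracked time, and compare mutant with wild type, using the null as the floor. I'll read a higher rate as lost inhibition.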